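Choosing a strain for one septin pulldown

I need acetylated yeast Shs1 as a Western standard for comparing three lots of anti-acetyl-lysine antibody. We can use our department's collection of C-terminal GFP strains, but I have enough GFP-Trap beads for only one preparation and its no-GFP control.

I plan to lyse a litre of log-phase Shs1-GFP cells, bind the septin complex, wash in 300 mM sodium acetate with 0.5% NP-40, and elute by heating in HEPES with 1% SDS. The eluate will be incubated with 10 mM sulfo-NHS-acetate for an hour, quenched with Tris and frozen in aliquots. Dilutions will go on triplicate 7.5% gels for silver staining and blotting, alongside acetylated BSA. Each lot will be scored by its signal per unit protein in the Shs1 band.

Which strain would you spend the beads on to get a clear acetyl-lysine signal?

The acetyl groups in your standard will come almost entirely from the sulfo-NHS-acetate, so the strain only has to supply enough Shs1 in a band you can identify. At 10 mM, the reagent should be in large excess over the lysines in a few micrograms of septins, and SDS will have exposed them. I would expect extensive modification within the hour, with little to gain from more reagent, a longer incubation or a deacetylase mutant. HEPES and residual acetate have no primary amines to compete, and the Tris goes in afterwards.

Could such heavy modification work against you? It might for an antibody that needs one site with unmodified neighbours, but for general anti-acetyl-lysine antibodies it should mostly add epitopes. It may shift the band or alter its silver staining. However, every lot sees the same preparation, so any error in the protein estimate is shared and should leave the ranking intact. Your dilutions will show where the stain or blot stops responding in proportion to loading.

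The lysines in GFP will be acetylated too. That would matter if you were measuring acetylation of Shs1 itself, but for comparing lots they are simply more of the same target. Pulling on another septin would give you untagged Shs1, at the cost of relying on it staying in the complex through the washes. It could also crowd the gel, since tagged Cdc10, Cdc11 or Cdc12 would be roughly 65 to 75 kDa, near untagged Shs1.

Shs1-GFP is captured directly and, at about 90 kDa before any anomalous migration, should run above its partners on a 7.5% gel. Any nanobody released by heating will also be acetylated, but is small enough to run at the front. The no-GFP preparation will reveal background binders near your band, and acetylated BSA will help distinguish a poor antibody from a poor yield.

I am fairly confident you will get a clear signal. Spend the beads on Shs1-GFP and go ahead as planned.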